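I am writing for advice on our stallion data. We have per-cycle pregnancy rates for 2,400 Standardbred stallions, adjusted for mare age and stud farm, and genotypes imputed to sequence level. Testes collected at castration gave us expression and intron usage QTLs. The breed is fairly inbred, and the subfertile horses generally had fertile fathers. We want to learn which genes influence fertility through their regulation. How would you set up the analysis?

The customary pipeline sends an additive GWAS to S-PrediXcan and colocalization, but it can miss loci that harm only homozygotes, which are plausible in your horses. Unaffected carriers dilute the dosage effect.

I would run three mixed-model scans accounting for genomic relationships, coded 0/1/2, 1/0/0 and 0/0/1 from reference to alternate homozygote. Both the minor allele and the tested homozygote should exceed roughly 0.5% frequency. Merge the recessive scans by taking each variant's smaller P value, multiplying 1/0/0 effects by −1.

The decisive step is to carry this merged set, unthresholded, into both S-PrediXcan and coloc.abf wherever its peaks are stronger. Dosage-based predictors still serve, because missplicing can rise with each copy while one good copy preserves fertility. Loci that fit additively keep their additive statistics.

Analyse expression and intron clusters under separate Bonferroni limits. Colocalize around genome-wide significant peaks, matching windows to linkage disequilibrium, and require PP.H4 above 0.8. Then verify candidates through conditional analysis and genotype plots. The gene P values lack established calibration, so also check the background for inflation.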